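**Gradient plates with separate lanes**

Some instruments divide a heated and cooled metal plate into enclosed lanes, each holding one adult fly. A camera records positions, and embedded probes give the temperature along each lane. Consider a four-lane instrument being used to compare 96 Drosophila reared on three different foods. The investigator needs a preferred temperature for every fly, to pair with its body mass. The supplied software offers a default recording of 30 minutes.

Although several flies share the plate, each is alone in its lane. A lone fly generally settles within about three minutes, and one position taken then gives nearly the same preference as waiting 10–20 minutes. Half-hour runs are a custom from assays in which flies are released together.

After equilibrating the plate at 18–30°C, load the lanes and leave them undisturbed for three minutes. Take one photograph and convert each position to temperature using the probes. Unload, check the gradient and repeat, rotating the foods among lanes.

The number tested per session is lanes × window ÷ (trial + handling). If reloading takes two minutes, a two-hour window holds 4 × 120 ÷ 5 = 96 flies. At the default setting, the same work takes nearly thirteen hours. Preferred temperature rises over the light period, so such a session adds variation unrelated to food or mass.

The three-minute figure rests on limited evidence, and lane dimensions may alter it. On a new instrument, compare about a dozen flies each at 3, 10 and 20 minutes. Lengthen the run only if the drift is appreciable relative to the expected dietary effect.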